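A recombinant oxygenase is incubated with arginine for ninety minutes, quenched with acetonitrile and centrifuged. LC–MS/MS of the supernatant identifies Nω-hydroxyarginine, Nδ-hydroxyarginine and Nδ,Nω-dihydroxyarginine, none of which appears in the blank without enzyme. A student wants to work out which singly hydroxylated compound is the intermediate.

The final product is a dihydroxyguanidine, which can shed a hydroxyl spontaneously, and the blank never contained it. For either monohydroxy isomer, therefore:

Measured amount = net enzymatic production + gain from breakdown.

One measurement cannot separate two unknowns. Removing the enzyme freezes the first term, so subtracting an earlier reading from a later one isolates further breakdown.

Accordingly, measure the protein-free supernatant immediately against an internal standard, then after hours, a day and a week at room temperature. An isomer gaining at dihydroxyarginine's expense cannot be called an intermediate on its presence alone, though direct formation remains possible.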